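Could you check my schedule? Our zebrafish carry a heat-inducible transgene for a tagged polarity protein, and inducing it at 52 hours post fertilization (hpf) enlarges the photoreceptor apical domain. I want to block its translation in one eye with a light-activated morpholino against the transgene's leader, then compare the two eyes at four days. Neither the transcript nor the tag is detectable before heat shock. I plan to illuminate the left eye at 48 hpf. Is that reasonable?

A difference between the eyes will arise when one contains less tagged protein than the other. Where a target protein has already accumulated, that can require uncaging nearly a day ahead, because blocking translation leaves the old supply working. Your transgene is silent until heat shock, so there is no supply to clear, and the freed morpholino will be waiting when the first transcripts appear. Go ahead at 48 hpf with your calibrated exposure, and induce at 52 hpf. Keep unirradiated, injected siblings, and confirm knockdown by staining for the tag.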